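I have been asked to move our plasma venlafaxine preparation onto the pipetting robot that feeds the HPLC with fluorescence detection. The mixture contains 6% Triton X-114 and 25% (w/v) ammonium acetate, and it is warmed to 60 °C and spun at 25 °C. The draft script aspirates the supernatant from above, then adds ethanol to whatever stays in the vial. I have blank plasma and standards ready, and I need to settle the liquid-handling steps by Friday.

With this much salt, my extract may sit between two aqueous layers. Aspirating the supernatant has the same weakness as decanting, because the bottom layer stays to dilute the drug and carry salt forward. I can't assume the layer order transfers to these vials, so I'll locate the viscous band in a pilot. If there are three layers, I'll pause the robot after it removes the top one, lower a microsyringe to the vial floor, and slowly draw out the bottom one. Volume measurement and ethanol addition must wait until that is done.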